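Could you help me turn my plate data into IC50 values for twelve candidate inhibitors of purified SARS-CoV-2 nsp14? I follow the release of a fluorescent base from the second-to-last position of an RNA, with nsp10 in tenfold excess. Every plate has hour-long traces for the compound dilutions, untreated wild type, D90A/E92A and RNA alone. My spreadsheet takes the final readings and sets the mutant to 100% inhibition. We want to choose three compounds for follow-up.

Change your zero to RNA without enzyme before fitting anything. D90A/E92A may retain nsp10-dependent activity, although other labs detect none by FRET or gels, for unknown reasons. You need to check your own preparation. If it rises, your spreadsheet will overstate inhibition and can give values above 100%.

1. Overlay the mutant and blank for the whole hour. Your reporter needs two excisions, so a slow rise may follow a long lag.
2. Assay separately purified nsp10, mutant and wild type alone, then each nuclease with nsp10, at matched concentrations. A rise only on mixing supports intrinsic catalysis, though wild-type carryover remains possible. A comparable rise from one component suggests contamination. Check the same preparation on a gel.
3. Using equimolar intact RNA and free reporter, calculate conversion as (F − F_RNA)/(F_free − F_RNA).
4. Take blank-corrected linear slopes, v, after the lag. Final readings let inhibited reactions catch up once untreated enzyme has exhausted its substrate.
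5. Fit percent inhibition, 100 × (1 − v/v_untreated), against compound concentration, and choose your three from those curves.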